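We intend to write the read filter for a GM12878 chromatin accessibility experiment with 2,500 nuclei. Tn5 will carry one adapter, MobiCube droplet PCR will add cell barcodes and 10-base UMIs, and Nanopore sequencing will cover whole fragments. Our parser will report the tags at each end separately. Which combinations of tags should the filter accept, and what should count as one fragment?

Start from the tagging. If each end drew its UMI independently and uniformly, the two would coincide with probability 1/4^10, about one in a million. That model suggests rejecting every match.

These libraries do not follow it. Roughly four fifths of dual-barcode reads match, probably because a strand briefly folds and copies its own tag, although that mechanism is unproven.

The cost of rejection is L = d × m, where d is the dual-barcode share of retained reads and m is their matching fraction. About two fifths show only one barcode, so d is near 0.6 and L is near 0.6 × 0.8 = 0.48. Half the data would go.

Accept matching UMIs, different UMIs and single barcodes, provided the barcode is whitelisted and the ends do not name different cells. Require an insert that aligns once, which excludes inserts followed by their reverse complements.

Finally, a fragment is defined by its cell and its Tn5 insertion sites, which are fixed before any UMI is attached. Deduplicate on cell barcode and mapping coordinates alone.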